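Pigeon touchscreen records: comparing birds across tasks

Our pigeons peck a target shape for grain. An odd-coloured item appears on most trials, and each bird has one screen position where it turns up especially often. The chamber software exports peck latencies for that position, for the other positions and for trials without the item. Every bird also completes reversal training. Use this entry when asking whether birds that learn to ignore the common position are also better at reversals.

1. Retain the distractor-free trials. Easily distracted birds have more to suppress, so their position benefit can track reversal performance without any difference in learning.

2. From correct latencies, compute suppression S = rare − common and capture C = rare − absent. Give each score its own half of the rare-position trials, because shared noise inflates their correlation.

3. Estimate the reliability of S, C and reversal score Y, since it limits any association. Average thousands of random within-condition split-half correlations and apply 2r/(1+r).

4. Plot odd against even scores, and repeat step 3 without birds whose squared robust distance (minimum covariance determinant) exceeds 13.8. A couple of birds can supply nearly all the apparent reliability. Report both versions, as those birds may truly differ.

5. Give rSY and (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)], with intervals, with and without flagged birds. A learning claim must withstand both adjustment and exclusion. A joint hierarchical fit is better still, because noisy C undercorrects.

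These cautions come mainly from human search, so check their size in our flock.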